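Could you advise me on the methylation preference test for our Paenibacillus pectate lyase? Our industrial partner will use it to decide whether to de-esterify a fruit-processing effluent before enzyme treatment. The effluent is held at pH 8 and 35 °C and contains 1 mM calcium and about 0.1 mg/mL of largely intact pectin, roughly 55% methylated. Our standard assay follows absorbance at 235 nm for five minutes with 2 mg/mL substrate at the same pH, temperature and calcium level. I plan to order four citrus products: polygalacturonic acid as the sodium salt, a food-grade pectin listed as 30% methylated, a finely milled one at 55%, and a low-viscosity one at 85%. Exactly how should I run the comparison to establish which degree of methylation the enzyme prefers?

The straightforward comparison would rank the four products in the standard assay. Its pH, temperature and calcium already match the effluent, so those need no change. Milling should not matter after complete dissolution, and the sodium counterion should matter little in buffer.

Other differences are harder to dismiss. Low viscosity suggests shorter chains, and food-grade pectin may contain added sugar or salts. Correcting for galacturonic acid content handles dilution by sugar, but leaves chain length and ester distribution confounded with methylation.

Concentration matters too. At 2 mg/mL the enzyme may be nearly saturated, hiding binding differences that govern the rate at 0.1 mg/mL. The calcium available per carboxyl group also differs. A reproducible standard ranking could therefore be wrong for the effluent.

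Would the lower concentration give enough signal? At about 185 g/mol per residue, 0.1 g/L ÷ 185 g/mol gives 0.54 mM. Cleaving 2% yields 0.02 × 0.54 = 0.011 mM product, and 0.011 mM × 4.6 per mM per cm gives about 0.05 absorbance in a 1 cm cuvette, which is measurable.

The comparison should therefore use a series made from one intact, additive-free pectin in place of the four products. A parent near 55% suits the decision, since the partner can only lower methylation. Treat portions with depolymerase-free pectin methylesterase, ideally the type the partner would use, to reach roughly 40%, 25% and below 10%, keeping a mock-treated portion. Remove the esterase, dialyze all portions alike, and measure methylation and galacturonic acid. Compare triplicate initial rates against lyase-free blanks at equal galacturonic acid, equivalent to 0.1 mg/mL parent pectin, at pH 8, 35 °C and 1 mM calcium. As the one precaution, confirm by size-exclusion chromatography that the chains remained intact.

A pectate lyase will probably favor lower methylation, but confidence is only moderate because some prefer partly esterified pectin. Recommend de-esterification only if treated portions clearly outrun the mock-treated parent.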